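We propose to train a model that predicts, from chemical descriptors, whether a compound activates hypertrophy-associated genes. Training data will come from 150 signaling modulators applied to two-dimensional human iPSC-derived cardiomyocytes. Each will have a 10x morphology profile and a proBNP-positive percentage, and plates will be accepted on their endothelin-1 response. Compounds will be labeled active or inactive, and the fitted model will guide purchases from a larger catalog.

Labels will be assigned by qPCR before any model is fitted. Accepted plates can still contain compounds that look like vehicle yet elevate NPPA or NPPB roughly two- to fivefold. Such misses occur among protein kinase C modulators in one human line, and their extent in a broader collection is an open question. Any that occurred here would teach the model that moderate actives are inactive, and a test set labeled from the same images would not expose the error.

We will treat 12-well cultures of about 500,000 cells per well for 24 hours. Controls will be vehicle, endothelin-1 at 100 nM and bryostatin-1 at 10 nM. Both transcripts will be normalized to ACTB and 18S and compared with vehicle across independent differentiations.

As an initial, unvalidated convention, an inactive label will require upper confidence limits under 1.5-fold for both genes. Among the other compounds, a reproducible increase in either gene will earn an active label. Compounds with inconclusive or missing transcript data will be excluded from training and evaluation.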